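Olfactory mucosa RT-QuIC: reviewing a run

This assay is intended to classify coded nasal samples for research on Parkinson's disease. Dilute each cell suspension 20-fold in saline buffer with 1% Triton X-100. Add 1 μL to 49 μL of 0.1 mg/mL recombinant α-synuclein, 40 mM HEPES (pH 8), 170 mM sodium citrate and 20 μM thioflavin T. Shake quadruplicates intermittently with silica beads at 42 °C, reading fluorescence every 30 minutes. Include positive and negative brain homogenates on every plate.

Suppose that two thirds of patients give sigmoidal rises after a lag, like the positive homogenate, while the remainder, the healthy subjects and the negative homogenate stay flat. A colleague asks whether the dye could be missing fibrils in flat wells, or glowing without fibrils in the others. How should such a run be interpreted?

The first question is whether the dye could run short. At 0.1 mg/mL, α-synuclein is about 7 μM, so each well holds roughly 0.35 nmol of protein against 1 nmol of thioflavin T. Since fibrils bind well under one dye molecule per subunit, even complete conversion leaves dye in excess. Some dye can be lost through hydroxylation in warm, mildly alkaline buffer, but most would have to disappear to conceal a full reaction. The positive homogenate tests the same reagents, and sustained plateaus would show that the dye lasts. Fibril forms also differ in brightness, but this is much likelier to change plateau height than to erase a curve.

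The opposite concern is fluorescence from detergent or nasal material. Triton ends up at 0.02%, roughly 0.3 mM, near its critical micelle concentration, and is the same in patient and healthy wells. The cell suspension is diluted 1,000-fold overall. Dye binding to micelles, mucus or DNA should occur within minutes and raise the baseline, whereas these signals rise after a lag, typically of hours. The flat healthy samples also argue against nasal material generally causing fluorescence or spontaneous aggregation.

A more plausible limit lies in the seeds. Each well receives only 0.05 μL of the original suspension, and collection of olfactory epithelium is patchy. A sample with few seeds may deliver none, or fail to amplify before the run ends, in which case the dye correctly reports little fibril formation.

The run should therefore be read at face value, using the preset threshold and replicate rule. Rising wells indicate α-synuclein seeding activity, and flat wells indicate none detected. Sensitivity is about two thirds, with no false positives among these healthy subjects. A dye artefact is unlikely in either direction, although a negative nasal sample does not exclude Parkinson's disease.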